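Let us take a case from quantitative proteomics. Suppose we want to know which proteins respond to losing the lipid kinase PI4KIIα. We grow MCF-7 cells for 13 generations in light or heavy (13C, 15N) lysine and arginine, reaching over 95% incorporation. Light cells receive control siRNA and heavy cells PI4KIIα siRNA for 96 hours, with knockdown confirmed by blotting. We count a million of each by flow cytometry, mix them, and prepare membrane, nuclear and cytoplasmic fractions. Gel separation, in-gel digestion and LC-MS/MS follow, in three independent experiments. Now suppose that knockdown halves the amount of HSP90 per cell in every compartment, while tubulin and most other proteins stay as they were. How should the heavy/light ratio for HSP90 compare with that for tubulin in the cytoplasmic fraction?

We expect a heavy/light ratio of about 0.5 for HSP90 and about 1 for tubulin, so the HSP90 ratio should be half that of tubulin. Could labelling or mixing distort this comparison? A counting error would scale both ratios equally and cancel when we compare them. Incomplete labelling, at under 5%, would lower both by only about a tenth at most, again largely cancelling. Because we mix the cells before fractionation, heavy and light forms share all subsequent losses, and their peptides co-elute and ionise alike. Both proteins are abundant and supply many peptides for quantification, so we should see the twofold difference clearly in all three experiments.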